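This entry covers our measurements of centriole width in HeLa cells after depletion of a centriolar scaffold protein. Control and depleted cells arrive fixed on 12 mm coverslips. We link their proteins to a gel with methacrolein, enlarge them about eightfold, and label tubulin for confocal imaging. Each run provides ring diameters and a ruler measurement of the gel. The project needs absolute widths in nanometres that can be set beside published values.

1. **Have PBS and a timer ready before starting.** The next step is the one most sensitive to delay.
2. **Anchor in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes.** Handle the reagent in a fume hood. The long incubations familiar from other anchors restrict centriole expansion, probably by overfixation. Expect to lose about 15% of the diameter by 20 minutes and a third after hours, although the gel still swells. Very short treatment also gives small rings.
3. **Remove the solution at once and wash three times in PBS for 5 minutes each.** This ends the exposure. Do not merge anchoring with gelation, which can make tubulin staining patchy.
4. **Polymerize for 1 hour at 37 °C.** Use PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED. Cutting the dimethylacrylamide can give a bigger gel with smaller centrioles.
5. **Denature for 1.5 hours at 85 °C.** Use 200 mM SDS, 200 mM NaCl, and 50 mM Tris at pH 6.8. Urea/SDS or alkaline buffer leaves rings somewhat undersized, while many hours of heating enlarges them too much.
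6. **Wash, expand, stain, and re-expand.** Measure the gel now, so that its factor reflects the imaging conditions. Control rings should be near 1,600 nm.
7. **Measure about 20 end-on control centrioles at one position along the barrel.** Divide their mean diameter by an independent native value for the same marker. The result should equal the gel factor. Check also for continuous staining and a preserved ratio between concentric structures.
8. **If the factors differ, try 3, 7, 10, and 20 minutes of anchoring, then adjust denaturation.** Choose by agreement with the gel, even if another condition gives larger rings. The window rests on limited evidence, so recheck it with each new fixative, target, or sodium acrylate batch.
9. **Once they agree, divide both groups' diameters by their gel factors.** The gel now provides a valid scale.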